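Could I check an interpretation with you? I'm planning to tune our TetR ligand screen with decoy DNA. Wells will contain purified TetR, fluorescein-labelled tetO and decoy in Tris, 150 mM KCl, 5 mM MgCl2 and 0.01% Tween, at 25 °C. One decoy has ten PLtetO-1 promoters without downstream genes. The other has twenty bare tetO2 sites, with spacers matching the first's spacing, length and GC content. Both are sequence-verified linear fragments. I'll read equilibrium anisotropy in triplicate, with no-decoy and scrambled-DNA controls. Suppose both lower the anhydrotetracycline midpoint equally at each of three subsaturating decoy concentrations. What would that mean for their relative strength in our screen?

Start with what TetR sees on each fragment. PLtetO-1 contains two tetO2 operators, so ten promoters offer twenty sites, the same as your bare array. Either decoy can take up spare repressor, leaving less anhydrotetracycline needed to release the labelled probe. A lower midpoint is thus a sensible direction for the shift.

The best reason to suspect a hidden difference is that one fragment also carries promoter elements. In cells, RNA polymerase could compete for that DNA, and transcription or supercoiling could alter repressor occupancy even without a downstream gene. Your wells contain no polymerase, however, and the fragments are linear. Flanking bases might still nudge affinity, but you have matched spacing, length and GC content, and any remaining effect large enough to matter should appear in the midpoints.

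Could the assay force them to agree? With magnesium present, anhydrotetracycline binds TetR so tightly that a midpoint can largely reflect how much protein must be titrated. That makes it a poor measure of a microscopic binding constant. Still, your midpoint does respond to decoy, and agreement at three subsaturating concentrations is hard to explain by both fragments having exhausted the response. If both simply capture TetR nearly stoichiometrically, they really are equally effective for your purpose.

I also considered a shared artefact, such as nonspecific DNA binding or fluorescence from the anhydrotetracycline complex leaking into the fluorescein channel. The 150 mM KCl should weaken the former, and your scrambled DNA would expose it. The latter would also be present in the no-decoy titration, so it is an unlikely source of an operator-dependent shift.

Given that result, I would be confident in calling the two decoys equally strong in your screen, within your measurement precision and over the range tested. One promoter is worth about two bare operators, with no detectable contribution from the surrounding promoter sequence. Use whichever fragment is easier to prepare, and tune the midpoint through its concentration.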